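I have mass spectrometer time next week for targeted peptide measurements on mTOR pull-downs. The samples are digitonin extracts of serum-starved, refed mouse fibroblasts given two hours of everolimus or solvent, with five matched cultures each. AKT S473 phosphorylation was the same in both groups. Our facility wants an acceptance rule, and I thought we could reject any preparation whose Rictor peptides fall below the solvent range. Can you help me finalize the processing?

Drop that rule, because it could discard real drug responses. Everolimus can cut both Rictor and Raptor recovery within two hours despite normal S473. Your instrument counts what stayed bound during preparation, which signaling cannot predict.

Judge preparations by mTOR peptide yield and spiked standards. For each partner, calculate (partner/mTOR with everolimus) ÷ (partner/mTOR with solvent) within each pair, expecting both below one. Report decreases as reduced recoverable association, without inferring lost mTORC2 activity. Evidence across protocols is limited, so verify by pulling down Rictor and measuring mTOR.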